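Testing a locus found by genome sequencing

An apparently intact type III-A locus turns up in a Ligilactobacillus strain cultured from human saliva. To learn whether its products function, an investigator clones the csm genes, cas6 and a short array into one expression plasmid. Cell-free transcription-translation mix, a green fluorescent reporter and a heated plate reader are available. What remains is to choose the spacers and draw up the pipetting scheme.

Add the reporter at the same moment as the effector plasmid. Intuition favors building the complex before it meets its target, and type I-E Cascade does reward that approach. Csm, for reasons not yet known, can appear wholly inactive after the same treatment.

Spacer position is the next decision. Select several targets toward the 5′ end of the transcript, as one far downstream may give no repression even when the complex works. Exclude sites with flanks complementary to the crRNA tag, which prevent Cas10 activation.

Use 1 nM effector plasmid and 0.5 nM reporter, and monitor fluorescence from the moment of mixing for 16 hours at 29°C. Run nontargeting and template-strand guides alongside, and perform the experiment three times independently. Endpoint relative expression equals (targeting − blank)/(nontargeting − blank), where the blank is mix alone. Values reliably below one, with the template-strand guide near one, indicate RNA-directed repression. An absence of repression settles nothing.

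These defaults have a slender basis. To test the timing, put a successful guide through both schedules with a matched nontargeting control for each.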